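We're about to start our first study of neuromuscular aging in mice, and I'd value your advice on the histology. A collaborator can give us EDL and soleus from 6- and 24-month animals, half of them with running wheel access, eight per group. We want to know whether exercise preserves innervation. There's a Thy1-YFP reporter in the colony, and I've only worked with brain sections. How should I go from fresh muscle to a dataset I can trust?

I'd use teased whole mounts, because thin sections cut through junctions and can mimic denervation. Practice on spare muscle first, and check which YFP line you have: YFP-16 labels essentially all motor axons, whereas YFP-H labels only a subset and cannot report denervation. Unless every animal has full labeling, stain them all for neurofilament plus SV2 or synaptophysin.

Dissect tendon to tendon, pin at resting length on Sylgard, and fix in 4% PFA for 20 to 30 minutes at room temperature. Wash, remove connective tissue, and tease into thin bundles. Block for two hours in 4% BSA with 1% Triton, incubate in primaries for two to three days at 4°C, then in secondaries overnight, washing thoroughly after each. Add fluorescent bungarotoxin at 1 to 2 µg/mL for two hours to label receptors. Rabbit primaries avoid mouse IgG background, and red and far-red dyes help with aged tissue's autofluorescence. Include all four groups in every batch.

Collect confocal stacks at 40x or 63x with 0.5 to 1 µm steps, aiming for 50 en face junctions per muscle. Select them in the bungarotoxin channel so you don't overlook denervated ones. Score blind as fully innervated, partial or denervated using preset criteria, and check that young controls are almost all fully innervated. If they aren't, suspect antibody penetration and tease thinner. NMJ-morph in Fiji adds overlap and fragmentation, though fragmentation alone doesn't mean denervation.

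Make the percentage fully innervated your primary outcome, with the mouse as your n. Analyze EDL and soleus separately, testing the age by exercise interaction in a binomial mixed model with mouse as a random effect. Eight per group may miss modest effects, so report confidence intervals.

Ask your collaborator for running records, since old mice vary greatly, and snap freeze the opposite leg's muscles. Fiber size and type grouping in cryosections can reveal past denervation and reinnervation that occupancy misses.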